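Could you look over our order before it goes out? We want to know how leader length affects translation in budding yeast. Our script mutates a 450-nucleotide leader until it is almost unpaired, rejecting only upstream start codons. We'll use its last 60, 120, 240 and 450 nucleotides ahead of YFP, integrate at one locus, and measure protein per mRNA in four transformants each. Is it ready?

I'd look at what your script is free to do. An optimiser meets its goal with whatever composition works, making certain short words common. Their expected count is roughly the length times the product of their base frequencies, so even a perfectly uniform sequence confounds size with word count.

Avoiding pairs can favour C-rich motifs reported to repress yeast initiation. Your longest leader could carry seven or eight times as many as your shortest, probably inflating the penalty you assign to length. Your four leaders also begin differently, which may affect recruitment of ribosomes.

Hold the order and rerun the design with those motifs excluded, including at the ends and junctions. If you have no list, forbid adjacent cytosines. That shortcut is untested, but it removes both implicated motifs. Give every construct the same first 45 nucleotides and start codon context, and vary only the middle. Then recheck pairing in each whole mRNA, and tabulate motif counts against length to confirm that the longer leaders no longer carry extra repressive motifs.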